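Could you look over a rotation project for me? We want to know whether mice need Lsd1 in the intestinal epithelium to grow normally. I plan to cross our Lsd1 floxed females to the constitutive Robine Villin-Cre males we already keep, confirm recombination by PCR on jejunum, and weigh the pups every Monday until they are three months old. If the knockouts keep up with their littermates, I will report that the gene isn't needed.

That report could dismiss a gene the mice need. Your driver can leave Lsd1 intact in patches, giving healthy-looking knockouts, and PCR shows only that some cells recombined. Complete deletion with Villin-Cre JAX 021504 causes poor weight gain and usually diarrhea.

Import that stock, and stain small intestine and colon for LSD1 beside Cre-negative littermates. Because results differ between labs, raise small cohorts with both drivers together, each with littermate controls, and compare weight and stool from 2 to 12 weeks. Run the project on a driver that leaves no LSD1-positive crypts.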